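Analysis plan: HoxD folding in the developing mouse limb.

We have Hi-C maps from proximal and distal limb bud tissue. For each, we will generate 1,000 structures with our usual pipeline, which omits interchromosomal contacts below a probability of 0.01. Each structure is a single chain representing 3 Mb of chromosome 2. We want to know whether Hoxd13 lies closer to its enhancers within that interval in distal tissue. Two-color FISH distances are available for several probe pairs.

We will use the pipeline unchanged. Its interchromosomal cutoff would be a concern if we were assembling whole nuclei to measure radial positions. In that setting, the many rare contacts between chromosomes jointly determine where each one sits, and a Hi-C-only population of 1,000 genomes at 200 kb should include them down to about 0.002.

Our models contain one segment of one chromosome, and every distance of interest lies inside it. There is no second chromosome to attach a restraint to, so lowering that cutoff would add nothing to the fit.

We will normalize both maps in the same way, fit the contacts within the interval and optimize until convergence. We will then calculate the distribution of distances from Hoxd13 to each enhancer in each tissue. Independent runs will show whether the tissue difference exceeds the variation from fitting alone. The FISH distances will be withheld from fitting and used for validation. Our conclusions will concern local folding, since these chains carry no information about position in the nucleus.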